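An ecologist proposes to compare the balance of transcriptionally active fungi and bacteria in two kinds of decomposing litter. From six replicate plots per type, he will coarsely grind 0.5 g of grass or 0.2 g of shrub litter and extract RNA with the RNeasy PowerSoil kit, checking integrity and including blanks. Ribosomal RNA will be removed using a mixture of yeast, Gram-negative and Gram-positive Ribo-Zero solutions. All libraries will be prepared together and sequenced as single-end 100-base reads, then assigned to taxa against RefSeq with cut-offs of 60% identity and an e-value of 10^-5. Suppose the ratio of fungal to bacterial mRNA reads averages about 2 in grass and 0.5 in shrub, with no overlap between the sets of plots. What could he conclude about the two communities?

The obvious reading is that fungi contribute more of the microbial transcription in grass litter than in shrub litter. Fungal reads make up about two thirds of the combined fungal and bacterial mRNA reads in grass and one third in shrub, a fourfold difference in the ratio. Complete separation of six independent plots per type is strong evidence against chance, giving a two-sided rank-test P value of about 0.002.

To undo this, something would have to favour fungal over bacterial reads much more in one litter than in the other. The different starting masses might seem a candidate, but each ratio is calculated within a sample. Using 0.5 g instead of 0.2 g changes the yield of both kinds of RNA together, so the mass cancels. The integrity checks and blanks guard against degradation or contamination in the smaller samples.

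The methods do treat fungi and bacteria unequally. Their cells differ in ease of lysis, and RefSeq represents bacteria better than fungi. These biases could move both ratios appreciably, so a value of 1 should not be taken as the true point of equal contribution. However, both litters go through the same extraction, depletion, library preparation and assignment, so the biases should largely cancel in the comparison. Different species in the two litters could leave some residual bias, but it would need to be about fourfold to erase the result, and nothing here suggests that. Sorting reads into groups as broad as fungi and bacteria is also fairly tolerant of distant database matches.

The comparative reading therefore holds. He can conclude that the transcriptionally active community is shifted towards fungi in the grass litter and towards bacteria in the shrub litter at the time of sampling, with about a fourfold difference in the ratio of their recovered mRNA.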